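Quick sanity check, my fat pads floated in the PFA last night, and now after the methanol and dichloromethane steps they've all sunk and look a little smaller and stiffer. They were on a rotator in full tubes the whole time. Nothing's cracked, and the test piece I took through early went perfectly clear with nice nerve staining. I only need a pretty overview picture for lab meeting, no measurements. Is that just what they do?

Yes, that's just what they do. Fat floats in PFA because of its lipid, and once methanol and dichloromethane remove the water and lipid, the pads sink, shrink a little and firm up. Sinking is a good sign of delipidation, and your test piece shows the protocol works.

Carry on as you did with that piece. For the picture, let the pads clear fully, overnight if needed, in full, tightly capped tubes away from light. A low-magnification tiled stack with 10 to 15% overlap, shown as a maximum projection, should make a lovely overview.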